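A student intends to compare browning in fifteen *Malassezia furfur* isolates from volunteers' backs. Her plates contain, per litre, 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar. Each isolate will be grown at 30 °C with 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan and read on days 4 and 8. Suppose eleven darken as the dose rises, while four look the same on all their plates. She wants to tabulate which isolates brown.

**Question 1. When does the choice of agar make a pale result misleading, and does that apply here?**

The problem arises when isolates are compared only on plain Tween 80 agar. With up to 0.5 mg/ml tryptophan, CBS14141 seems a weak producer there, even though it browns dose-dependently on peptone-free modified Dixon (mDixon) or minimal agar. Because CBS1878 browns on all three, a convincing positive control does not remove the risk, and an isolate seen to be pale only on Tween 80 agar has to remain unclassified.

The student's ingredient list, however, is the recipe for peptone-free mDixon. She is already using a recommended base and has a tryptophan-free plate for each isolate. She has no reason to change medium or to add a Tween 80 comparison.

**Question 2. How should she carry out the scoring?**

She should follow her plan. First she inoculates each isolate in the same way onto the four tryptophan concentrations and incubates the plates at 30 °C. On day 4, she sets the 0.1, 0.25 and 0.5 mg/ml plates beside that isolate's zero plate and records any extra browning of the colonies and the agar. She repeats the reading on day 8. Finally, she notes whether the colour deepens with dose. The zero plate matters because the medium has a colour of its own, and only browning beyond that background can be credited to the added tryptophan.

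**Question 3. What should her table say?**

It should list eleven isolates as showing dose-dependent browning and four as showing no visible tryptophan-dependent browning on peptone-free mDixon by day 8. Calling the four low indole producers would be a further claim, needing chemical analysis or an activity assay, since many indoles are colourless. Her question concerns browning, which these plates measure directly. She should state the medium and conditions in the caption and report all fifteen scores as read.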